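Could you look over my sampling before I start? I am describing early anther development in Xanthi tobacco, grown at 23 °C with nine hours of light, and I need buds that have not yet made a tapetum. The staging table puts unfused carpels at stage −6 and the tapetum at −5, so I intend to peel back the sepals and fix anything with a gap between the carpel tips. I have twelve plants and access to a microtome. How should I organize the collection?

Calibrate first, because many buds with that gap will already have an inner tapetum. Carpels close so slowly that it precedes fusion by about two days under your conditions.

Fix a range of buds, from barely arching carpels through closure. Section each, measure its pistil, and record fusion, inner tapetum and outer tapetum as separate observations. Sort by pistil length, then collect below the length at which inner tapetum first appears. Expect it to be present by roughly 0.6 mm, but that figure rests on limited evidence, so let your sections set the cutoff.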